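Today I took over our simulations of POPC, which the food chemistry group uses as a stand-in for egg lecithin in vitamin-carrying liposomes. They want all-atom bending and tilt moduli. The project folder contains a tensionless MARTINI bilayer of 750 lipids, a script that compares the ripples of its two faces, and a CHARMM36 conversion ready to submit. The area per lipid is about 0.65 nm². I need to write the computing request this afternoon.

Two leaflets ripple as one sheet only below a decoupling wavevector, qd, and that limit depends on the force field. For DPPC it is about 1.1 nm⁻¹ in MARTINI but 0.82 nm⁻¹ in CHARMM36. Since the necessary lipid count goes as 1/qd², that difference nearly doubles the system. I therefore can't trust the inherited size.

I don't know qd for all-atom POPC, so I'll borrow 0.82 provisionally. Fitting only below 0.9qd gives me a ceiling of 0.74 nm⁻¹.

For N lipids of area a, the side is L = √(Na/2), here 15.6 nm. The allowed wavevectors are q = (2π/L)√(i² + j²) for integers i and j, starting at 0.40, 0.57 and 0.80 nm⁻¹. Only two qualify, whereas three unknowns call for four or more. Extra running time would add none.

I'll ask for 1,800 lipids, the size appropriate for approaching 5% in DPPC. That makes L about 24 nm and gives four magnitudes, with a fifth near the ceiling. The longest waves relax far more slowly than in MARTINI, and several hundred nanoseconds will probably miss that precision, so I'll budget a microsecond with room to extend.

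From each frame I'll Fourier transform the two phosphorus surfaces, then average to get C(q) = Re⟨h₊(q)h₋(q)*⟩. My fit will be

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

The bending modulus κ, tilt modulus κθ and qd must all float. I'll reset the window from the fitted qd, recount, and enlarge the patch if fewer than four magnitudes survive.

For errors, I'll compare wavevectors of equal length and move the fitting cutoff. If qd lands near √(κθ/κ), I should expect it to trade off against κθ.

The request should say that this sizing has thin support, all from DPPC. My own fitted qd will show whether it carries over to POPC.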